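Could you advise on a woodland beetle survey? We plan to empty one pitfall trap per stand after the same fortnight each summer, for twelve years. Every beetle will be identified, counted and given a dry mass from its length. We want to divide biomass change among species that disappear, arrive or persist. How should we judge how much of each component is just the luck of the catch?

You need a picture of "no change", yet each sample's only obvious partner comes from another year. Whenever a reference is assembled from observations that may really differ, some of that difference gets labelled as chance. If you pooled two summers and dealt the beetles back into their original totals, a thinner second catch would stay thinner in every deal, and real replacements would enter the pool too. Subtracting the result would understate decline.

Let each catch supply its own reference by splitting its individuals at random into A and B. Draw the size of A from a Poisson distribution whose mean is half the catch, keeping both halves occupied. Partition A against B and the reverse, and treat these as comparisons zero years apart. Then compare summers using those same halves, A with A and B with B, and regress each component on the interval, reporting biomass per half-sample. Halves may be more alike than separate traps, so check them against a second trap in several stands.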